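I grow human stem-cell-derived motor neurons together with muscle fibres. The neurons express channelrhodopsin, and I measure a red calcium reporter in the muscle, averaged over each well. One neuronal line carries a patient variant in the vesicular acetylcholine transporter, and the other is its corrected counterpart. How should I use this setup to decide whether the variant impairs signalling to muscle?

Most people would flash the light and compare peak heights. However, pooled worms with severe loading defects can peak normally, probably because their muscle is hyperexcitable, and your cultures might do likewise. Stimulate for about two minutes, remove any light artefact, and divide each baseline-subtracted trace by its own peak. Compare the averages over a late window, starting with 90–120 seconds. Lower values in the variant indicate earlier fatigue, provided peak size and timing are comparable. This is untested in your cultures, so first set the window using a known loading defect.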